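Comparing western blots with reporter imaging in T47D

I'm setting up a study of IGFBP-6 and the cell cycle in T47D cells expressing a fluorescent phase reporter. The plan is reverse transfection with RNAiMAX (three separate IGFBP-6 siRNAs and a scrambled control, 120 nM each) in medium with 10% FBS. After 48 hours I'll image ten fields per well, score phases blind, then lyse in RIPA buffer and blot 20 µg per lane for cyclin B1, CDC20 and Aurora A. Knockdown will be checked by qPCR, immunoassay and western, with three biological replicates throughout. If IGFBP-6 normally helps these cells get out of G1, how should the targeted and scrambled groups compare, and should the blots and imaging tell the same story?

Your scrambled control matches the lipid and RNA load, but sequence-dependent effects need not cancel. At 120 nM, which is high, a duplex could silence unintended transcripts or provoke interferon signalling and slow the cycle. To mislead you, though, all three targeting sequences would have to do this appreciably while the control did not. Standard short duplexes are generally weak triggers of cytoplasmic RNA sensors, and sequence-dependent TLR7/8 sensing is mainly a feature of immune cells. Agreement among three siRNAs with confirmed knockdown would make this an unlikely explanation.

The two readouts also sample slightly different populations, because washing before lysis can remove rounded mitotic cells rich in all three proteins. The faster-cycling control would lose more, narrowing the difference. However, mitotic cells are usually only a few percent of the culture, and attached G2 cells also carry these proteins, so gentle washing is unlikely to erase a substantial effect.

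If IGFBP-6 promotes G1 exit, you should see a higher G1 fraction and fewer S/G2/M cells after knockdown, with less cyclin B1, CDC20 and Aurora A per 20 µg of protein. All three accumulate towards G2/M and are degraded through APC/C during mitosis or early G1, so the blots and imaging should agree in direction, though not necessarily in fold change. Expect a partial shift, since T47D cells cycle fairly slowly and depletion takes up part of the 48 hours. The weaker bands would corroborate the phase shift without implying that IGFBP-6 regulates those proteins directly.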